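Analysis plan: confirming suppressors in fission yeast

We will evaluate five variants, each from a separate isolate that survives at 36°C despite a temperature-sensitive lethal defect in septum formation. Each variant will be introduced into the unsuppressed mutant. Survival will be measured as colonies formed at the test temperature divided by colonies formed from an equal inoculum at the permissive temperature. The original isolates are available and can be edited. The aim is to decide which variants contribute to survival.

The conventional analysis would reject any rebuilt strain that barely survives at 36°C, but that rule can eliminate a true suppressor. In C. elegans, an allele essential to its isolate's rescue can seem nearly inert in the parent, yet rescue clearly half a degree lower. The evidence is one worm allele, so we will check whether our yeast behave similarly.

Each rebuilt strain will be plated beside the unedited parent at 36°C and at a slightly milder setting, verified at the plates. Half a degree lower will be our starting offset, with no assumption that it is optimal. Because cooling may also help the parent, its survival at each temperature will be the baseline. For variants that reduce survival on their own, we will use the product of the two single mutants' surviving fractions.

Clear rescue at 36°C will confirm a variant. Clear rescue only at the milder setting will classify it as a partial suppressor. Any variant failing both will be reverted in its original isolate and compared with the unreverted isolate at 36°C. We will retain it if survival is lost or clearly reduced, and reject it otherwise.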